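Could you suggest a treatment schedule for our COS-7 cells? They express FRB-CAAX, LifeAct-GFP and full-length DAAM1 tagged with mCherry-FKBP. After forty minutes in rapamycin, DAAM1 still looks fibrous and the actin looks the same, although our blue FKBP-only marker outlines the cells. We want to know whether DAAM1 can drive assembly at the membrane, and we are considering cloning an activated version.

Hold off on cloning. Your DAAM1 is probably stuck on actin, so its activity at the membrane remains untested.

Free it by giving 500 nM latrunculin A together with 1 µM rapamycin. Take a frame at least every minute until small actin foci form and DAAM1 lines the membrane, usually around 15–20 minutes. Remove the latrunculin with three warm washes in about three minutes, keeping 1 µM rapamycin present during and afterward. Record straight away, because filaments start returning within two to three minutes. Compare edge regrowth with identically pulsed cells lacking rapamycin.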